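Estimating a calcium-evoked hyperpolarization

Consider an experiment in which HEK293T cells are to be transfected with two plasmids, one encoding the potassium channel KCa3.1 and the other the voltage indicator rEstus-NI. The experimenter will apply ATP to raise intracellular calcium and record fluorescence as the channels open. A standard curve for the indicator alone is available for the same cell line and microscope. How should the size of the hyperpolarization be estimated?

A standard curve can be transferred between preparations when the indicator responds to voltage in the same way in both. For ASAP-type indicators, including rEstus-NI, overexpressed Kir2.1 breaks that condition in HEK293T cells. It makes the response smaller and the midpoint more positive, so a curve obtained without it returns incorrect voltages.

That behavior is not shared by all potassium channels. These cells receive only KCa3.1, which leaves the rEstus-NI curve as it is. Opening the channel changes the membrane potential, and the indicator reports the change according to its ordinary calibration. Nothing here calls for mutating the sensor or substituting another channel.

The analysis is therefore the routine one. Acquire images with the settings used for the standard curve, subtract background, and account for bleaching. Normalize the signal exactly as the calibration requires, then read off the voltage before ATP and at the peak of the response. Use unmodified rEstus-NI with the existing curve, and report the difference between those two voltages as the hyperpolarization.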